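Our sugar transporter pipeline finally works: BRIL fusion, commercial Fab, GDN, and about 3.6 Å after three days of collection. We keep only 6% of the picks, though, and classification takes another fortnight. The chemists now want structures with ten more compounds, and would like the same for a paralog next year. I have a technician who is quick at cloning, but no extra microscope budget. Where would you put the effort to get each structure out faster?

I'd put the technician on stiffening the BRIL junction, since a wobbling marker is a likely reason for keeping only 6%, and any gain repeats across all ten compounds. First, spend a day on the rejects. Sharp Fabs at varying angles confirm the hinge, whereas empty micelles call for tighter gel filtration fractions and less GDN.

Make 8–12 variants, shifting the junctions one residue at a time and favoring those AlphaFold predicts as continuous helices. Screen by fluorescence size exclusion with Fab, confirm compound binding, and compare the best two using a few hours of existing microscope time. Adding the anti-Fab elbow nanobody is also cheap. Allow six weeks, and keep the current construct unless one clearly wins.

Meanwhile, shorten the fortnight by training Topaz on your good particles and going straight to heterogeneous refinement against your low-pass-filtered map and three or four junk references. Run this during collection and stop when resolution plateaus. Reprocessing a third of your existing movies will show what a single day buys.

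Freeze several compounds from one prep, each at least tenfold above its Kd and in excess over protein, with DMSO around 1% or less. Collect the tightest binders from distinct series first, since docking may cover close analogs.

For the paralog, transfer the winning junction and a few neighboring registers now, while the screen is running.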